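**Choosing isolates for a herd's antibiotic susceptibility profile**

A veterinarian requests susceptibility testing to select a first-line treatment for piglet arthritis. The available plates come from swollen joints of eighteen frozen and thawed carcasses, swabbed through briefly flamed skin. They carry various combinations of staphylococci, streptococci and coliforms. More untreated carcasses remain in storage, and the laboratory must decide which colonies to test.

Resample before choosing, since the commonest colonies may be skin organisms that escaped the flame and could misdirect treatment. On the remaining carcasses, disinfect cleaned skin with 70% alcohol, allow evaporation, remove flammables, and then flame for 2–4 seconds. Expect contamination to lessen but remain substantial, and swab a grossly normal opposite joint first as a control. Prioritize recognized pathogens that grow pure and at least moderately from joints with lesions and seldom appear in controls. The preparation has had little validation, so check whether mixed growth actually declines.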